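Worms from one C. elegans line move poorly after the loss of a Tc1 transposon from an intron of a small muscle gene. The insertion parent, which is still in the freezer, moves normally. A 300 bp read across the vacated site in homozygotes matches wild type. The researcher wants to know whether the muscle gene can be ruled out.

Excision leaves a break, and repair can involve resynthesizing neighboring DNA. Errors therefore need not lie at the junction. Fly P-element excisions can carry tiny indels 1–2 kb away, though evidence is sparse and Tc1 needs checking directly.

It follows that the read must span the entire gene, its promoter and at least 2 kb in each direction. Because tiny indels barely alter product length, sequence every overlapping fragment. Because only new changes matter, sequence the thawed parent too. Any difference confirmed by a second PCR keeps the gene under suspicion.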